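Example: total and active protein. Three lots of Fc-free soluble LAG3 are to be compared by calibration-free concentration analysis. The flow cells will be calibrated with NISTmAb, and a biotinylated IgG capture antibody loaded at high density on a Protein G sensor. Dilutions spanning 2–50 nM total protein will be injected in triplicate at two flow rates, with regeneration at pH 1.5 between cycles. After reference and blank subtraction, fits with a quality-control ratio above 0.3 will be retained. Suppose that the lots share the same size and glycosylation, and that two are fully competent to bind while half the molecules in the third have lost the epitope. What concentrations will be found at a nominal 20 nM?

The two competent lots will read about 20 nM and the third about 10 nM, corresponding to 100%, 100% and 50% activity.

The dense antibody surface makes binding partly limited by transport, so the initial slopes at two flow rates yield the concentration of molecules able to bind. Those lacking the epitope count towards total protein but give no signal. Equal size and glycosylation give all lots the same diffusion coefficient and response per molecule.

Might LAG3 bind Protein G directly and inflate the readings? It has no Fc, so capture depends on the epitope. Regeneration strips the antibody, which is reloaded each cycle, giving every lot an equivalent surface.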